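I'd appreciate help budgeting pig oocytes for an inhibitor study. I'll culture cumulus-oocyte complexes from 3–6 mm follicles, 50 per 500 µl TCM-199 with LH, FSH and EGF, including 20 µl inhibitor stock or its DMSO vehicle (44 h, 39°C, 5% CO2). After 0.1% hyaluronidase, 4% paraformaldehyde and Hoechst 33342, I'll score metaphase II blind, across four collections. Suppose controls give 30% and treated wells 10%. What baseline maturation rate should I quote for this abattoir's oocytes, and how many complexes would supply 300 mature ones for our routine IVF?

Imagine that you budget 1,000 complexes from the 30% control rate, then find that routine maturation gives you more than twice the oocytes you needed. All four collections could have agreed, with a clear inhibitor effect in each. The error would have to lie in something that every well shared, and the vehicle stands out: 20 µl in 500 µl is 4% DMSO, roughly 0.56 M, for 44 hours. That is forty times the customary 0.1%, and you have no solvent-free group to reveal its effect.

Is it enough to matter? Selected pig complexes from 3–6 mm follicles commonly reach roughly 70–85% metaphase II, so the solvent would need to cut maturation by a little over half. That is quite plausible, because prolonged exposure at this concentration can impair cumulus expansion and disturb the spindle and actin machinery needed for polar body extrusion. Poor ovaries, summer heat or cooling in transit could also lower the rate, but I would suspect the DMSO well before blaming the abattoir.

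You therefore shouldn't quote a baseline from this experiment. The 30% describes maturation in 4% DMSO, and the drop to 10% describes the inhibitor acting on oocytes that are probably already stressed. Add solvent-free wells under your routine IVF maturation conditions to each collection, and take the baseline from those. If solubility allows, also make the stock forty times stronger so that the vehicle falls to 0.1%. For a provisional budget, assuming roughly 70–75% maturation gives 400–430 complexes for 300 mature oocytes, so allow about 450–500. Replace that estimate with 300 divided by your measured solvent-free maturation fraction once you have it.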